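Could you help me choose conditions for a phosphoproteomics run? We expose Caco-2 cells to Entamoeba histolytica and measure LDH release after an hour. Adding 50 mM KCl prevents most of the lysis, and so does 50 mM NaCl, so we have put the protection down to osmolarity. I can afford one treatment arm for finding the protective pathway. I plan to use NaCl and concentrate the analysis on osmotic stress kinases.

Most people would follow the osmotic lead, but at 50 mM both salts can approach full protection even if KCl is severalfold more potent. Before booking the run, titrate KCl, NaCl and choline chloride twofold from about 1.5 to 50 mM added, alongside potassium sulfate at half those molarities. Subtract salt-matched background, normalize to killing without added salt, and fit half-inhibitory concentrations (IC50s) against added cation. If both controls have reliably higher IC50s and the potassium salts agree, protection is potassium-selective. In that case, profile KCl where the curves separate most.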